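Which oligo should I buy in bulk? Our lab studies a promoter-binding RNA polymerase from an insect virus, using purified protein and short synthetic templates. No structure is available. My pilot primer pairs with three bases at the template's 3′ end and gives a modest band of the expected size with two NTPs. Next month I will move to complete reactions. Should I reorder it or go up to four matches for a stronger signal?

Hold the order, because a partial mix cannot validate a primer. If the enzyme fixes its template in place, pairing past the base at +1 (the incoming nucleotide site) can give weak extension that disappears once that base's NTP is present. Competition is the likely cause, even if no unprimed RNA appears.

The evidence comes from one enzyme, so test yours. Compare otherwise identical primers with two and three matches. Run your present mix, add each missing NTP separately, then use all four. If an addition erases the three-match product, buy the shorter version, provided it extends with all four.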